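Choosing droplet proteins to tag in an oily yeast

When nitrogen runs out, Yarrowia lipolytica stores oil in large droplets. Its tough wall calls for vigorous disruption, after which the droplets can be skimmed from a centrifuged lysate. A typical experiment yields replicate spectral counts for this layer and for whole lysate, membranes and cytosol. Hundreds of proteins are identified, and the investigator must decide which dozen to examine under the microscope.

Most people first calculate enrichment and use a known coat protein as the pass mark. In crude material, however, an authentic coat protein may hold no greater share of the droplet layer than of any control. That ratio makes a poor threshold and does not show that the isolation failed. Intact stained droplets and a plentiful marker are better signs of quality.

Build the selection on abundance, calculated as (count/length) divided by the sample's sum of (count/length) and averaged across replicates. Require two or more peptides and presence in every droplet replicate. Membership of the top 10% is sufficient for candidacy. So is droplet-only detection, lipid-related homology, induction above fivefold or enrichment above tenfold over any control.

Exclude evident contaminants and work down from the most abundant candidate, favoring enrichment over all controls only among near equals. Keep a few abundant, unenriched proteins. Neither starvation response nor predicted hydrophobic anchors should overturn the order.

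This guidance rests on sparse algal evidence. In yeast, test it by seeing which fusions coincide with a neutral lipid dye.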